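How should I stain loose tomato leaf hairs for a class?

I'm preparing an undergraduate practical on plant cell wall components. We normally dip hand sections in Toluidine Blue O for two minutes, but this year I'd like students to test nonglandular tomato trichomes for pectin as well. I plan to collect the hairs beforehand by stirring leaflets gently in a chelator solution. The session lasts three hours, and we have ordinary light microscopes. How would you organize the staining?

How fast a detached hair takes up this dye can depend on how it was detached. Arabidopsis trichomes knocked off by vortexing with beads mostly go pinkish purple within five minutes, while gently stirred ones should be given about an hour. The best guess is that intact walls slow the dye down. With a two-minute dip, your students could write "no pectin" about hairs that contain it.

I would start the stain as the class arrives and look at sections while waiting. Have students use cut tips to add 20 µL of hairs, washed into phosphate-buffered saline, to 20 µL of 0.02% aqueous dye. Put the tubes in a dark drawer for at least an hour, then mount in water.

I can't promise that tomato keeps the same schedule. Rehearse with 5, 30, 60 and 120 minutes, and build the class around the point where waiting adds no more positives. Include vortexed hairs to test the dye, plus a tube with Ruthenium Red. If that one reddens while the others stay pale, the pectin is there, so lengthen the incubation before blaming your chelator.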